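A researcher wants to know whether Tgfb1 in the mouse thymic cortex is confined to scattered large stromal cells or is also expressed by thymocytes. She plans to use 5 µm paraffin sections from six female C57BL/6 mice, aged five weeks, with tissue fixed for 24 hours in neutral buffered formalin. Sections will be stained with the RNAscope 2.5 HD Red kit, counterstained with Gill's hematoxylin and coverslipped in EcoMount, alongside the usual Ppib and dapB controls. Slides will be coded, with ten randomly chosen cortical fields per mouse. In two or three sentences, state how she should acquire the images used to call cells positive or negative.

The distinction depends on whether a thymocyte scored as negative really lacks signal. Large stromal cells with clusters of red dots will be easy to see, whereas thymocytes may carry only one or two dots each. Any imaging method that loses faint dots will therefore favour the stromal-only answer.

First consider whether the signal survives until imaging. Twenty-four hours in formalin is within the normal range for this assay, and Ppib will reveal serious RNA loss. The red precipitate is vulnerable to alcohol, but EcoMount is a compatible mountant, so deterioration under the coverslip is no particular concern. Age is also unproblematic, since five-week-old mice have a full cortex, and ten random fields per animal will supply abundant thymocytes.

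The difficulty that remains is optical. Cortical thymocytes are tightly packed and consist mostly of nucleus, so Gill's hematoxylin produces an almost continuous dark background. A small red dot above or beside one of those nuclei can disappear in brightfield while an identical dot in pale stromal cytoplasm stays obvious. Coding the slides cannot remove that bias, and the more abundant Ppib signal could look satisfactory despite it. However, the kit's Fast Red product also fluoresces, allowing faint dots to be seen with much better contrast on the same slides. Thin optical sections also help distinguish dots within thymocytes from those in the stromal processes running between them. Brightfield alone might suffice, but fluorescence is very likely to give more trustworthy negative calls.

She should image the coded, randomly selected cortical fields by Fast Red fluorescence, collecting confocal stacks through the full section with roughly 561 nm excitation and a 60× or 63× oil objective, together with matching transmitted-light images for cell identification. Acquisition settings should be fixed using Ppib and dapB so that single dots are visible above autofluorescence. Cells should be called from the fluorescent dots, leaving those on ambiguous cell boundaries unassigned.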